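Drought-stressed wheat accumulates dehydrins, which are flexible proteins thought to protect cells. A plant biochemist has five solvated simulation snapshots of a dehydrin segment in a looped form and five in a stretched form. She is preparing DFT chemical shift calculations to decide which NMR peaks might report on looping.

Each computed shift combines conformation, systematic error and, if waters are included, their chance arrangement. Subtracting state means cancels shared error, but five snapshots leave enough water noise to obscure most differences. Therefore, remove the waters and use only continuum solvent, accepting low amide proton values. For every nucleus, whatever its type, divide the absolute mean difference by √[(s_A² + s_B²)/2], using within-state standard deviations, and keep ratios above 3.29. Try SPARTA+ first, as empirical predictors often discriminate equally well or better. Findings elsewhere vary, so compare one fragment's scatter with and without water.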